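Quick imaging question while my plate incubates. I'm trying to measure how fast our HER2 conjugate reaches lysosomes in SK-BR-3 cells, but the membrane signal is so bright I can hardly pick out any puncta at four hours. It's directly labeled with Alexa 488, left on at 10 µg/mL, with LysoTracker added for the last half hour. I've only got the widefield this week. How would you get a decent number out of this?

I'd switch to a pulse and chase, then quench the remaining surface signal with an anti-Alexa Fluor 488 antibody. HER2 internalizes slowly and largely recycles in SK-BR-3, so a bright membrane at four hours is expected. For today's plate, wash, quench if you can, and treat it as a continuous uptake endpoint.

For the next run:

1. Bind about 2 µg/mL conjugate for 30 to 60 minutes on ice, wash three times and add warm medium.
2. Chase separate wells for 0, 2, 4, 8 and 24 hours, since four hours may catch little delivery. Add 50 nM LysoTracker Red or Deep Red for the last 30 minutes.
3. Image for total green signal, then add quencher at about 25 µg/mL for 20 to 30 minutes in the cold. Keep LysoTracker present and reimage live, promptly, with identical unsaturated exposures. The time zero well gives your unquenchable surface background.
4. Take short z-stacks at 60x and deconvolve if possible. Subtract background, make a mask from LysoTracker and measure green intensity inside it, which is more useful here than whole-cell Pearson correlation.
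5. Subtract the time zero value and divide by the initial total signal per cell. Plot this against time for 50 to 100 cells per point, ideally in three experiments. Report a half-time only if the curve plateaus; otherwise, use the slope.

Without quencher, try two 2-minute washes in cold 50 mM glycine, 150 mM NaCl, pH 2.5 to 3. Check stripping at time zero, since high-affinity antibodies can resist it. Acid can disturb LysoTracker, so fix afterward and stain for LAMP1.

If you can relabel, a pH-sensitive dye such as pHrodo suits widefield well because the surface stays dim. Like LysoTracker, it also reports acidic endosomes, so describe that readout as delivery to acidic compartments.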